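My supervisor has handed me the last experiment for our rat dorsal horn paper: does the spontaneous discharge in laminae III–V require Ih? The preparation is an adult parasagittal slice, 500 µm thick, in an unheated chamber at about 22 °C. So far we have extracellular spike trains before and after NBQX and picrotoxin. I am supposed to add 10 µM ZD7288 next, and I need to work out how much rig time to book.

The customary approach is to wash the drug in for 10–20 minutes and compare rates, but that habit comes from thinner, warmer slices. In ours, Ih may take 70–90 minutes to all but disappear. Even at an hour I could underestimate the effect, and waiting for the rate to settle is no safeguard, since a partly blocked neuron may discharge steadily.

So I will book 130 minutes of recording per slice: ten for baseline, thirty in synaptic blockers, and ninety with ZD7288 added. I will compare the final five minutes with the five just before ZD7288, calling a fall of at least 80% inhibition. Vehicle slices need slots of the same length to expose rundown.

Ninety minutes is a provisional figure with sparse support, so the first booking goes to patching. At our usual depth, temperature and flow, I will evoke Ih with 1.5-second steps from −60 to −130 mV and watch the slowly developing current shrink. The time at which it bottoms out near zero becomes our exposure.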